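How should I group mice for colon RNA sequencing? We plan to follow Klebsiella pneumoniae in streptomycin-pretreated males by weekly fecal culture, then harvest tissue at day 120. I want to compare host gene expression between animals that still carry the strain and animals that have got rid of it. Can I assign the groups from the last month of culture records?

Those records could put carriers in your cleared group. Derivatives of one K. pneumoniae strain persist in such mice for two to three months after fecal cultures go blank.

When harvesting tissue, collect proximal intestine, ileum, cecum and colon contents separately from every mouse. Dilute and plate them on your fecal selective agar, confirm the colonies, and record loads and detection limits. Then form three groups: shedding, carrying without detectable shedding, and undetected at the sampled sites. Keep shedding duration as its own variable, and choose samples for sequencing after reading these plates.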